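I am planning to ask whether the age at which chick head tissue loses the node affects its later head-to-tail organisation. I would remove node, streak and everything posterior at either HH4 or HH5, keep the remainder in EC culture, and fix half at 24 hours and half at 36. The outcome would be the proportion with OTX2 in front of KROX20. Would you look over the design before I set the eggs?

Marker order in these explants depends on the cut as well as on patterning. With the midline slot open and confinement loose, OTX2 often finishes behind KROX20. At HH4 the split neural plate folds back into the gap, and backward protrusions are commoner after later cuts, which could masquerade as your age effect.

Shut every slot with an eyelash knife. Then use a soldering iron at 250°C to spot a barrier into the membrane, close around the whole explant, which will also help if spreading contributes. Confirm the edges touch and log the axis. This keeps HH4 explants healed and correctly ordered for about a day. At HH5 and at 36 hours it is an inexpensive precaution, so inspect those seams for lasting healing.

Add confined intact controls, and separate out CHORDIN-positive explants, about a fifth at HH4. Allow extra eggs, as about a third will have no KROX20 to score. Film more explants if a closed one reverses. Compare ages only among CHORDIN-negative specimens whose midlines stayed healed.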